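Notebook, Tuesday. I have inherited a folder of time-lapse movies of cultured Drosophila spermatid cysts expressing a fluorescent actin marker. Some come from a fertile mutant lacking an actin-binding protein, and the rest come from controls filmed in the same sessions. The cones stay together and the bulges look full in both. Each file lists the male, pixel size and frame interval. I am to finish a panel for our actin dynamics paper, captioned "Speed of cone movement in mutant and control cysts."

The caption claims only speed, and speed is something these movies record directly.

That matters because a fertile mutant with handsome cones would worry me if we were calling its individualization normal. Cones can travel while leaving spermatids unenclosed or full of cytoplasm, and the cysts that succeed can account for the offspring. For that claim I would need electron micrographs of mature cysts, with enclosure and clearance scored separately. Here, movement is not standing in for either outcome. A measured distance over a measured time is valid whatever the membranes are doing, so ordinary tracking will do.

1. I will confirm the spatial and time calibration, then mask the genotypes in the filenames.
2. I will set inclusion rules before tracking. Cysts must be undamaged and remain in focus, and I will compare similar positions along their length. Slow or stalled cones in healthy cysts stay in, since dropping them would inflate the speed.
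3. I will correct for drift, draw a line along each cyst, and mark the center of the cone group in successive frames.
4. I will calculate speed as distance along that line divided by elapsed time, using the same observation window for both genotypes.
5. I will average the cysts from each male, so that one productive dissection cannot dominate, and check for differences between imaging sessions.
6. I will plot the values per male and give the difference between genotypes with its confidence interval.

The legend will state how many cysts and males contributed, and the results sentence will say how fast the cones moved. The caption can stay as written. I have everything I need in this folder and can start calibrating this afternoon.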